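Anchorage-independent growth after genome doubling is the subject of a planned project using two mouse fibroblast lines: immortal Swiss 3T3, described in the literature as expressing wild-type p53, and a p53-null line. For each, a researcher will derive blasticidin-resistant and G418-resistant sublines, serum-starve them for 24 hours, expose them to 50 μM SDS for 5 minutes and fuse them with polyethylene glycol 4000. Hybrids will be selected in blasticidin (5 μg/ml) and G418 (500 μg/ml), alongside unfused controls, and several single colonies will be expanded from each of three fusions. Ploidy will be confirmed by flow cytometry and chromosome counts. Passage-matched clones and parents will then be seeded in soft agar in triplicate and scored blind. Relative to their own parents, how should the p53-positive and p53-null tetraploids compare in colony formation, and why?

Fusion doubles centrosomes as well as chromosomes, encouraging multipolar divisions and missegregation. Functional p53 arrests or eliminates most abnormal progeny, leaving rare clones that divide stably. Without p53, aneuploid progeny persist and supply variation from which anchorage independence can emerge.

The handling could conceivably transform cells by itself. However, 50 μM SDS is far below its millimolar critical micelle concentration, and five minutes should only perturb membranes temporarily. Serum starvation causes reversible quiescence, while polyethylene glycol causes acute membrane and osmotic stress. Blasticidin and G418 inhibit translation, which the hybrids resist, and a resistance-gene insertion is unlikely to transform a subline. Expansion on plastic selects for attached growth. None of these should produce a lasting, consistent gain in agar.

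A more serious possibility is that immortalization, fusion and cloning select cells with inactive p53. To erase the contrast, this would have to affect most Swiss 3T3 hybrids. Yet 3T3 immortalization can occur through Ink4a/Arf loss with p53 still responsive to damage, and hybrids can survive by clustering or shedding extra centrosomes. An occasional defective clone is plausible, but widespread loss across three fusions is less likely. Checking p21 induction after DNA damage would identify exceptions.

The p53-positive tetraploids should therefore form few or no colonies, like their parents, whereas the p53-null tetraploids should form clearly more than theirs, with variation between clones. Genome doubling promotes transformation mainly when its unstable products survive, although attributing the difference solely to p53 would require a matched genetic background.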